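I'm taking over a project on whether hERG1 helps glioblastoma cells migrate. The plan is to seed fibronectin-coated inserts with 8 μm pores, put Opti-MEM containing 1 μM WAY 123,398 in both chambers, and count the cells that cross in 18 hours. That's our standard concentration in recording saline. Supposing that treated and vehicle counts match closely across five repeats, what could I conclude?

Any conclusion would rest on an inhibition established in one environment and assumed in another. When a treatment weakens in its new surroundings, it looks just like a treatment whose target doesn't matter. Repeats can't separate the two, because each shares the same shortfall.

Here the assumption is that block in saline carries over to the inserts. If it doesn't, my treated cells migrate with much of their current intact, and I'd write off hERG1 without having tested it.

For this drug, it doesn't carry over. At 1 μM it removes roughly nine tenths of the current in saline, but far less after a quarter of an hour in Opti-MEM at 37°C, with no serum present. Binding and degradation are candidates, but the reason is unknown. Matching counts would be inconclusive.

To make them informative, I'll incubate 1 to 40 μM drug in Opti-MEM, both for 15 minutes and for 18 hours with cells. I'll test those solutions on hERG1 tail currents, with fresh drug in saline and drug-free medium for comparison. Then I'll run migration up to a dose that remains strongly blocking at 18 hours. Only unchanged counts at that dose would argue against a role for the current.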